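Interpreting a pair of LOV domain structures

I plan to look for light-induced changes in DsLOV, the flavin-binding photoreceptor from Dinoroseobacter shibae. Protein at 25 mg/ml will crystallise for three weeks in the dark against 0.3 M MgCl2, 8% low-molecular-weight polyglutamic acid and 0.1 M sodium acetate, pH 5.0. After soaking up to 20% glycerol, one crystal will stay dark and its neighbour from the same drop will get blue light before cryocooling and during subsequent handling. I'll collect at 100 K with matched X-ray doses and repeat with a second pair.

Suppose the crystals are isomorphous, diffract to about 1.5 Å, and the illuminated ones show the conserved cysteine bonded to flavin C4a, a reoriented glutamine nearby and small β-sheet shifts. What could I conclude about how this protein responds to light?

Prolonged blue light could bleach the flavin, so damage deserves consideration. To explain these maps, however, it would have to produce a well-occupied, specific cysteine–C4a bond together with glutamine reorientation. Those are the hallmarks of normal LOV activation, whereas bleaching would more likely leave weakened or altered flavin density. It is therefore an unlikely explanation.

X-rays can reduce flavin and break the adduct, but that would chiefly diminish the observed difference. With matched doses and a visible bond in both illuminated crystals, this mainly limits estimates of adduct occupancy.

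The lattice matters more for the size of the response. Crystals grown in the dark can accommodate local chemistry while restraining larger movements, so small shifts do not establish that motions in solution are equally small.

The supported conclusion is that DsLOV undergoes canonical LOV photochemistry: blue light forms the cysteinyl–C4a adduct, accompanied by glutamine reorientation and adjustments in the β-sheet. Isomorphous pairs at 1.5 Å are well suited to showing this, although the exact amide orientation rests partly on hydrogen-bond geometry. The changes suggest a route for signal transmission from the flavin pocket, while any larger rearrangement or change in oligomeric state would need solution measurements.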